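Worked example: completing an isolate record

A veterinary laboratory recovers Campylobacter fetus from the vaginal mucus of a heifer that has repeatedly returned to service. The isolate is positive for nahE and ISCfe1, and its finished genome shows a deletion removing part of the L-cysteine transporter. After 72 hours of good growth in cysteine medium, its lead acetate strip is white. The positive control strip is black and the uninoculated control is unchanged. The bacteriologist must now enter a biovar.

A white strip at three days is ambiguous whenever the organism might be a slow H₂S producer. Some 20% of intermedius isolates behave this way, which is why an otherwise uncharacterised negative is held until day five and, if unchanged, examined by transporter PCR. This isolate, however, is already known to lack part of the transporter. That defect is the reason biovar venerealis fails to make H₂S from cysteine, so no late reaction is expected and the ordinary reading stands.

The record is completed as follows.

1. Verify the subspecies. Both nahE and ISCfe1 are required, because ISCfe1 alone can occur in *C. hyointestinalis*. Both are present here. Retesting with ISC2 primers would matter only if older primers had failed to detect ISCfe1, and glycine tolerance would add nothing dependable.
2. Verify the test conditions. The culture should have been incubated microaerobically at 37 °C in a sealed container. The black positive control shows that the medium and strips work, and the blank gives no sign of contamination.
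3. Score the strip as negative at 72 hours.
4. Compare this with the genotype. The transporter PCR distinguishes the complete form, at 714 bp, from the deleted form, at 310 bp. The genome has already answered that question, so neither PCR nor further incubation is needed.
5. Enter *C. fetus* subsp. *venerealis* biovar venerealis, citing the strip method, the incubation time and the sequence finding. Notify the veterinarian of bovine genital campylobacteriosis if this has not been done, since either biovar causes it.

When a strip is the only evidence, the chance that a negative conceals intermedius is pm/(pm + 1 − p), assuming no false positives. Here p denotes the local share of intermedius and m the fraction of those that the reading misses. No such estimate is needed for the heifer's isolate, whose transporter has been examined directly.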